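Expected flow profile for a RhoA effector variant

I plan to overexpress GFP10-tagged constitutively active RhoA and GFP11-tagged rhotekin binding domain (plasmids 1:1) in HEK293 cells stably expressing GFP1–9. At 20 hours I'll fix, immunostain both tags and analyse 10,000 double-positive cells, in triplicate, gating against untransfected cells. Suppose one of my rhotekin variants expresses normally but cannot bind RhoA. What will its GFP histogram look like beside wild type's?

Fluorescence in this system requires three pieces to meet. GFP10 and GFP11 are short peptides with little affinity for each other, and GFP1–9 captures them efficiently only when they are held close together. Wild-type rhotekin domain bound to active RhoA provides that tether, and 20 hours allows ample assembly and chromophore maturation.

The main concern is that overexpression could drive assembly through chance encounters, with the essentially irreversible product accumulating over time. To obscure the comparison, untethered assembly would have to approach the tethered rate. That is a real weakness of two-piece systems whose large fragments associate readily, but here it requires a much less favourable three-way encounter. At roughly micromolar expression, the free peptides are far more dilute than the roughly millimolar effective concentration within a complex. RhoA's concentration at membranes does little to close that gap, since a nonbinding rhotekin domain should remain largely cytosolic. Any background should be confined mainly to the highest expressers.

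A second concern is that untransfected cells may set a slightly low baseline, since active RhoA changes cell shape and the antibody fluorophores can spill into the GFP channel. With ordinary compensation, these effects should be small beside the wild-type signal, and they apply to both samples. Selecting cells positive for both tags also ensures that a dark cell is not simply missing a plasmid.

The variant should therefore give a histogram shifted strongly to the left, with a single main peak at or just above the untransfected position and perhaps a small, dim tail. Wild type should give a broad, clearly brighter distribution, with a substantial fraction beyond the GFP gate. The variant's median GFP and percentage of GFP-positive cells should both be much lower, despite comparable staining for the two tags.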